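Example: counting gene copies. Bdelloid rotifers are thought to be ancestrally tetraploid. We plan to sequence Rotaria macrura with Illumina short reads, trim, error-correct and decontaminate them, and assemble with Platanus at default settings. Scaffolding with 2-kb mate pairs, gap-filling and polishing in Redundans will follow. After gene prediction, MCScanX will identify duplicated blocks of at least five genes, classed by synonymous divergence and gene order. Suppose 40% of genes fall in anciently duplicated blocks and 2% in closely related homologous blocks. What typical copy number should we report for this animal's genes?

Let's draw an ancestral tetraploid locus as four copies: a close pair, A and A′, and an anciently diverged pair, B and B′. MCScanX responds only to copies that appear as separate sequences in our assembly, so we need to ask which of these four survive the pipeline.

Platanus is built to merge heterozygous haplotypes, and Redundans by default removes similar contigs that remain. Identical stretches merge anyway. Unless our homologues are unusually divergent, A and A′ become one sequence, as do B and B′, while A and B stay apart. We would then see many ancient blocks and almost no close ones, which is just our 40% and 2%. An animal that had really lost its homologues would look the same, but collapse is the expected behaviour of these tools and is much the likelier explanation.

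We can also miss ancient copies, because fragmentation and rearrangement break up five-gene blocks. That makes 40% a probable lower bound, so the other 60% need not all lack an ancient partner.

We therefore shouldn't report one or two copies per gene as the animal's copy number. Our assembly is probably close to a haploid representation, implying about four copies for the 40% in ancient blocks and at least two for most of the rest, consistent with degenerate tetraploidy. To confirm this, we map the reads back and examine k-mer spectra, looking for allele fractions near 50% and about twice the depth in merged regions as in the separately assembled homologues. Uniform depth alone would prove nothing, since nearly everything may be collapsed.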